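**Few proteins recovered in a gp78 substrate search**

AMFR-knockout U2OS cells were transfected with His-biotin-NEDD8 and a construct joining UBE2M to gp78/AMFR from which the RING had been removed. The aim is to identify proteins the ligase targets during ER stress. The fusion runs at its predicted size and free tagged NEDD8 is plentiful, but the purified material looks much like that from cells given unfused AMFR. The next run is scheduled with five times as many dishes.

**Likely cause:** The fusion is present but transfers little NEDD8. Keeping the transmembrane region seems the safest way to preserve substrate contacts, yet this design can lose most of the labeling. More dishes will increase the background along with any weak signal. Compact fusions may give UBE2M better access to substrates or its E1, although it is not known whether length or anchoring is responsible.

**Remedy:**

1. Postpone the large preparation and rebuild the bait. Make one UBE2M fusion containing only CUE and another spanning CUE through G2BR, giving the second priority. Keep the original RING deletion for comparison. Do not reject the short pieces for lacking an ER anchor, because they can still modify membrane-anchored proteins.
2. Transfect all three separately at small scale with tagged NEDD8 in the knockout cells. Include unfused AMFR again.
3. Confirm expression and compare total NEDD8 conjugates in the lysates.
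4. Test a known substrate by capturing tagged proteins under denaturing conditions and blotting for modified FAF2.
5. Continue only with fusions that exceed the baseline in both overall labeling and FAF2 modification. Resemblance to the native ligase cannot make up for failing either test.
6. Scale up two passing constructs where possible. Purify sequentially on nickel and streptavidin, and submit for mass spectrometry. Process free UBE2M and a binding-defective fragment in parallel, bearing in mind that CUE may also bind other ligases' ubiquitinated substrates.

**Confirming the fix:** Expect familiar partners such as FAF2 and BAG6, and do not judge specificity by the number of hits. Test new candidates against intact AMFR by endogenous co-immunoprecipitation, purified-protein binding, and denaturing ubiquitination assays after raising or lowering the ligase.

**Remaining limits:** The false-positive rate is unknown, which makes that validation necessary. A protein recognized within the bilayer may escape a soluble bait, so absence from the list does not exclude it.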